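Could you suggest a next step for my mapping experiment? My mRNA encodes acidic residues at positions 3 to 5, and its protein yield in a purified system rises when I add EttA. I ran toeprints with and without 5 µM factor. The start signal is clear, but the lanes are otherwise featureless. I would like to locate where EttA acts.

Such lanes can arise when acidic peptides destabilise ribosomes, which probably leave the message before primer extension detects them. Try holding them in place with EttA-EQ2, which binds but cannot hydrolyse ATP to depart. Set up buffer, active EttA and EQ2 reactions on your template and on one with those residues changed to asparagine or glutamine. Expect a start-codon band with EQ2, and reduce it from 5 µM if nothing else appears. An internal EQ2 band confined to the native template marks your candidate site. This approach is lightly tested, so verify it with reporter mutations.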